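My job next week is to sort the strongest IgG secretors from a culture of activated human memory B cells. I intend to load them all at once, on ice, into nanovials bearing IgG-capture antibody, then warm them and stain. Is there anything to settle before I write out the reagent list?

I need soluble anti-IgG on that list. Cold loading alone leaves false IgG signal on nanovials holding IgM-positive cultured human B cells, probably from other cells' IgG in the common liquid. I'll bring the cell suspension to 25 µg/mL of this blocker before adding nanovials, then load on ice without washing. Before warming, I'll rinse it away on a strainer so it can't compete during the 30-minute capture at 37 °C. Background will fall but not vanish, so I'll set my sort gate against the sample's IgM-positive cells.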